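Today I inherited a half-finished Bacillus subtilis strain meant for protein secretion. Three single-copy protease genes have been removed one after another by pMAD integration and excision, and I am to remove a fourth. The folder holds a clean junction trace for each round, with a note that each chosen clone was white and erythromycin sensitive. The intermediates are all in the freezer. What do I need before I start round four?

These traces tell me about three native loci, and the plates tell me about vector markers. Neither tells me whether a target landed elsewhere during construction, which can happen even with a single-copy gene. Such a copy could pass into later strains, and if it were expressed, I might blame the leftover activity on some other protease.

So I need a primer pair wholly inside each deleted stretch, clear of arms, retained ends and sequence shared among proteases. I will test purified colonies, with the original wild type as the positive control, a water blank, and an unrelated locus amplified from each preparation. I will also run backbone PCR and check each locus from outside its arms.

No internal bands, with good controls, means those segments are gone and I can proceed. If a band survives restreaking and fresh DNA, I will rebuild from the last clean intermediate. After round four, I will recheck all four genes.

The evidence for such copies is thin and gives no rate, but looking costs me one day.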